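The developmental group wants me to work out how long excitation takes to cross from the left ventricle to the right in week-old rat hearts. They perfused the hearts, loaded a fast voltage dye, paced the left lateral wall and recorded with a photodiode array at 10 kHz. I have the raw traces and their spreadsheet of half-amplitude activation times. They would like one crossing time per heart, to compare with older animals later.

Simply subtracting the spreadsheet's regional means could overstate the crossing time, and later make a change in wall thickness look like maturing conduction. In mice paced from the left, the thin right wall often gives a fast upstroke with a slow second phase, probably septal fluorescence. The added height puts the half-amplitude point about 2 ms late. A rat pup also has a thin right wall, so I should look for the same thing. The mouse evidence is limited, though, and I cannot borrow its number as a correction.

First comes the acquisition. A fast dye at 10 kHz should separate the phases, provided nobody has smoothed or downsampled my copies.

Next is the step that decides how far I can trust the spreadsheet. With minimal filtering, I will label each upstroke as uniform, slow then fast, or fast then slow, and lay those labels over the activation map. Late areas that are also fast then slow are suspect. If everything is uniform and well resolved, half-amplitude timing is fine.

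Then I will take the Savitzky–Golay derivative of every channel and use its peak as the activation time. I want the shortest window that holds the peak steady, with the peak on the first rapid rise. Mapping the old time minus the new time will show where the criterion matters, and I will recompute crossing times and velocities. In mice this removes only about half the bias, so a small remainder proves little.

Finally, I will ask for unipolar electrograms alongside the next optical recordings. For each electrode, I will subtract the time of its steepest downstroke from the mean time of the neighboring optical sites. I will keep regions and shapes separate so that averaging does not hide the error, expecting about zero for uniform traces.

Until then, the group gets both crossing times, with any extra 1–2 ms over two-phase sites marked as unconfirmed.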